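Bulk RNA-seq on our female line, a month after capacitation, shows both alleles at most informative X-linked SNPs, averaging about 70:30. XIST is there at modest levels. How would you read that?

My best guess is a mixed population with incomplete X inactivation, given the modest XIST. Bulk data can't separate these possibilities, though:

- Some cells have silenced one X while others express both, through unfinished inactivation or subsequent erosion.
- Every cell has inactivated an X, with a 70:30 split in which one.

First compare X-to-autosome expression with a matched male or a female with intact inactivation, excluding escape and pseudoautosomal genes. Raised dosage favors incomplete silencing, especially erosion if it's regional, while normal dosage with uniform allele ratios favors mosaicism.

To settle it, do RNA FISH for XIST and two normally silenced genes, with H3K27me3 staining. One cloud and one nascent spot per gene means you can proceed. If two spots are common, recheck after differentiation, or subclone and screen. Loss of both XIST and H3K27me3 domains indicates erosion, which may be faster in XAF medium. If you used XAF, restart from freshly capacitated cells in E8 and keep tracking XIST.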